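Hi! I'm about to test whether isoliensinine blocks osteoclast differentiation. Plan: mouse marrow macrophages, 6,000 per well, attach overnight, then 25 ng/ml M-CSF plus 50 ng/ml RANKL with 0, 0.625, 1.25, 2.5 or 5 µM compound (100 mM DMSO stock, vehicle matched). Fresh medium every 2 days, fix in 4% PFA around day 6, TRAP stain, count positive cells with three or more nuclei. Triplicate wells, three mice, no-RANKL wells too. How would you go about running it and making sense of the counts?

Your doses and timing are sensible, and the top dose carries only 0.005% DMSO. That is a 20,000-fold dilution, so make intermediate stocks. Use 96-well plates, keep M-CSF present during attachment and in the no-RANKL wells, and replace cytokines and compound at each feed. Watch from day 4 and fix all groups together once the vehicle wells have large multinucleated cells, because mature osteoclasts die quickly.

The main question in reading the counts is whether fewer osteoclasts could just mean fewer surviving precursors. That would require substantial cell loss, which you can see in these same wells by adding a nuclear counterstain. A full lawn of mononuclear cells means they survived but didn't become osteoclasts, whereas a sparse well points to toxicity or growth arrest at that dose.

Count whole wells blind, average the triplicates, and compare each dose with that mouse's vehicle wells, using mouse as a blocking factor with n = 3. Note cell size too, since one giant osteoclast and one with three nuclei each count once.

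Expect essentially no osteoclasts without RANKL and plenty with RANKL plus vehicle. If counts fall with dose in all three mice while the cell layer stays healthy, isoliensinine inhibits osteoclast formation. Mostly TRAP-negative remaining cells would suggest an early block in differentiation, while many TRAP-positive mononuclear cells would suggest a later block around fusion.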